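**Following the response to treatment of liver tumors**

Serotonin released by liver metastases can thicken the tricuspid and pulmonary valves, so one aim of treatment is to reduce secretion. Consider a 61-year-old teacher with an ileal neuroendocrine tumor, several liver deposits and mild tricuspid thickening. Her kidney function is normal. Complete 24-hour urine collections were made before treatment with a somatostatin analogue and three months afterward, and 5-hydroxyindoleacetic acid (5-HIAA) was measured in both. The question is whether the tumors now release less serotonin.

The two measurements can be read in the conventional way. For each collection, multiply the 5-HIAA concentration by the urine volume to obtain daily excretion. Calculate the percentage reduction as 100 × (baseline − follow-up) ÷ baseline. Confirm that serotonin-rich foods and interfering drugs were avoided on both occasions. A substantial fall supports reduced secretion, whereas a small change may be daily variation and calls for another collection. Follow the valve separately by echocardiography.

A different choice may be needed when the same disease is modeled in mice. Their 5-HIAA may barely move despite right valve remodeling, possibly because some serotonin leaves as a glucuronide. The preferred readout there is the logarithm of the serotonin-to-creatinine ratio in 24-hour urine. Support for it is limited and varies among laboratories, so anyone working with mice should test both markers against their own shams.

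The teacher's results raise no such concern. Oxidation to 5-HIAA is the dominant route in humans, and the established clinical test answers the question asked.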